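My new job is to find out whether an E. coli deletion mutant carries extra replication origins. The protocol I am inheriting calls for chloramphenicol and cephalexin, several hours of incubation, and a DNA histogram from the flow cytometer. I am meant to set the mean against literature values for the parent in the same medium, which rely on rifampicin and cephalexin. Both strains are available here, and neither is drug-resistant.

What would a high count tell me? Chloramphenicol already reads above rifampicin in AS19 and MG1655, at times by around a quarter, and I suspect that reflects initiation stopping later. So I could find "extra origins" in a mutant that has none. A beautiful histogram wouldn't settle it, since that only means the forks reached the end.

It is tempting to scale my number down, but other people's experience with these drugs varies by lab. I need to see how they behave on my bench.

I'll grow three exponential cultures of each strain and halve them. One half gets 300 µg/ml rifampicin, the other gets 200 µg/ml chloramphenicol, and both get 36 µg/ml cephalexin. After four hours or longer at 37 °C, I'll check for distinct peaks and qPCR origin-to-terminus ratios approaching one, then compare the means.

If the halves agree as closely as replicates do, the inherited protocol can stay. If not, I'll compare the mutant with my own parent samples in rifampicin, provided both run out fully, and say which drug I used.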